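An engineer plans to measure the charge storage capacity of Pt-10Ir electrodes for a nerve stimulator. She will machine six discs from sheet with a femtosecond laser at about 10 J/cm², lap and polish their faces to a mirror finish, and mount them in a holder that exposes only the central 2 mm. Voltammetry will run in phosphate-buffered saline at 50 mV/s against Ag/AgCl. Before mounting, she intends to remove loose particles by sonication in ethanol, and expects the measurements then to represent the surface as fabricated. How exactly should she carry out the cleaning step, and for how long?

The question for me is whether sonication could change the surface she means to measure. Femtosecond machining at this fluence can leave redeposited particles and delicate surface textures. Cavitation could strip those, lowering the real area and hence the charge storage capacity. That would matter if she were testing a laser-textured face.

Here, however, the laser only cuts out the discs. Lapping and polishing then remove the debris and modified layer from the faces, and the holder exposes just the central 2 mm, keeping the cut rim out of the electrolyte. The tested surface is dense, polished Pt-10Ir, with no fragile structure to lose. Cavitation erosion of that alloy should be negligible over a few minutes in an ordinary bath.

Could ethanol interfere? It can leave adsorbed fragments on platinum, but a thorough water rinse and the usual cycling to a stable voltammogram should make that effect small. Loose polishing abrasive is the more likely contaminant, and removing it is exactly what sonication is for. The remaining practical hazard is scratching the faces against glass or each other, which simple handling avoids.

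I am confident she can go ahead as planned. I would rinse off the polishing slurry before it dries, place each disc face up in its own clean glass vial, and cover it with a few millilitres of analytical grade ethanol. She should suspend the loosely capped vials in a room temperature water bath and sonicate at about 40 kHz for five minutes. She can then rinse with fresh ethanol followed by plenty of ultrapure water, dry with clean nitrogen, and mount the discs by their edges. With the same five minutes for all six, the measurements should represent the polished surface as fabricated.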